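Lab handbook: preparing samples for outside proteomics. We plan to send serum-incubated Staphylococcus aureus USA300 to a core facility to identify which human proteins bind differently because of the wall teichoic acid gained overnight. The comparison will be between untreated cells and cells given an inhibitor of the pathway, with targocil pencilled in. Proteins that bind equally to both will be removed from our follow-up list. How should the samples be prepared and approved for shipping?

The follow-up list depends on the two samples really differing in wall teichoic acid (WTA). After 16 hours in human serum, USA300 given 128 µg/ml targocil still carries more D-alanylated WTA than broth cells, so that comparison could discard real hits.

1. Use tarocin A1 at 64 µg/ml throughout a 16-hour incubation at 37 °C, ideally with a separate culture containing tunicamycin at 128 µg/ml. Either prevents the rise completely.
2. Reserve equal cell numbers from the starting broth, untreated serum and each treatment. These tie the check to the batch being shipped.
3. Extract WTA, resolve it on a 20% native polyacrylamide gel and stain with 1 mg/ml alcian blue. Assay D-alanine enzymatically too, so that the modification is measured alongside the polymer.
4. Confirm that serum raised WTA, since otherwise there is no contrast to study. Then compute the fraction remaining, (treated − broth)/(untreated − broth).
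5. Label the comparison as a test of extra WTA, because proteins may still bind the original polymer.
6. Ship only when the fraction is near zero and viable counts have held. Otherwise, repeat the preparation with an inhibitor that passes.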